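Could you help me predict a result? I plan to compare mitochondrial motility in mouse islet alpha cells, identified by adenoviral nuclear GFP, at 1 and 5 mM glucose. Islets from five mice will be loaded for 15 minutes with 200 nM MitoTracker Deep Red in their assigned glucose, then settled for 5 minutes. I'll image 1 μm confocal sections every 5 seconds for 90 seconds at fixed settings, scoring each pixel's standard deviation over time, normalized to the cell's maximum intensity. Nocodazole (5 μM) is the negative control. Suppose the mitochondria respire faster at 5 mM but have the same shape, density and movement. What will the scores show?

Let's start with what faster respiration does to the dye. Uptake depends on membrane potential, so mitochondria loaded at 5 mM may be brighter, say by roughly 10 to 30%. That multiplies both a pixel's standard deviation and the cell's maximum, so it cancels when we divide, provided the detector isn't saturated. Quenching would have to substantially change the spatial contrast or fluctuate during the movie to mimic movement, which is unlikely with a modest potential shift and a largely retained dye.

Photon noise doesn't cancel exactly, so let's size it. With roughly 100 photons in a bright pixel, noise is 10% of peak, falling to about 9% if we add 30% more light. A mitochondrion shifting by its own width might give a standard deviation of 25%. Adding these in quadrature, we get about 26.9% versus 26.5%. The gap would matter only in dim images where noise dominates, and nocodazole gives us an approximate floor for checking that.

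We should also compare timescales. The metabolic response to glucose takes a few minutes, whereas we allow 20 before recording for just 90 seconds. Most of the change is over by then, and residual dye drift should be small beside the fluctuations at moving edges.

We should therefore expect essentially the same normalized scores at 1 and 5 mM, even if the raw images are brighter at 5 mM. Nocodazole should lower the scores to a nonzero floor set by noise and residual movement.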